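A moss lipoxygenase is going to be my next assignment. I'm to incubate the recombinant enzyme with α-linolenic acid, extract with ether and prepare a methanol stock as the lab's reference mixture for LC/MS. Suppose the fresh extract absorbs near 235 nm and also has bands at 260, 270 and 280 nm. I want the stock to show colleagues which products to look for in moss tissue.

The three bands around 270 nm catch my eye. They indicate a conjugated triene, which could mean an allylic epoxide or its diols. Methanol would be fine for ordinary hydroperoxides, but triene-containing extracts from Fusarium FoxLOX and α-linolenic acid carry a 1:1 pair of 9-methoxy-16-hydroxy compounds after contact with it, probably through epoxide opening. That pair is known only from the fungal system, so for moss it gives me a reason to check. Otherwise I might send colleagues hunting for compounds made in the stock vial.

I'll start with immediate LC/MS of some fresh extract, leaving methanol out of preparation and eluent. Two further portions will stand at a common temperature, one in methanol and one in dry acetonitrile. After minutes, and again several days later, I'll search for paired negative ions at m/z 323.

If nothing changes, I'll make the methanol stock. If a pair arises in methanol alone, I'll flag it as a probable artifact and supply fresh, methanol-free reference mixtures while testing dry acetonitrile at −80°C.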